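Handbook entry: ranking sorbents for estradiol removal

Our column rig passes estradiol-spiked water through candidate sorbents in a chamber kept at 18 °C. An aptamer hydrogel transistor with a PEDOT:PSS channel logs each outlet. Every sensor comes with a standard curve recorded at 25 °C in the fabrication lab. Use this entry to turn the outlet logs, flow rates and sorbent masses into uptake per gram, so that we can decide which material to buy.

The supplied curves were recorded seven degrees above the chamber temperature, and estradiol is uncharged in near-neutral water. Its signal depends on binding making the DNA layer thinner, which lowers output, or thicker, which raises it. Cooling changes the unbound conformation and may remove or invert that signal. A silent sensor would make an exhausted column look perfect.

1. Equilibrate each sensor in estradiol-free feed water at 18 °C. This gives a stable baseline, although it does not make the supplied curve valid.
2. Add ascending standards for about 15 minutes each, in triplicate. Include a nonbinding strand to reveal nonspecific effects, and calibrate every device, because amplitudes vary.
3. Repeat at 21 and 25 °C and at the chamber's extremes. This shows whether you are operating near a silent window. Evidence for such windows is limited to cortisol aptamers in saline buffer, so ours must be checked directly.
4. Fit S = Smax·c/(K + c) at each temperature, where S is the signed output change and c is concentration. Allow a negative Smax, since either direction is usable. Fit K too, because this apparent dissociation constant can exceed the solution value.
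5. Require a reproducible dose response around 18 °C. If there is none, change aptamers or hold the outlet cell at a responsive temperature, then rerun the columns. Silence does not disprove binding, which titration calorimetry can test.
6. Check a doubtful direction by nonfaradaic impedance spectroscopy. Gel capacitance should rise where output falls, because a thinner layer has greater capacitance.
7. Convert the logs with c = K·S/(Smax − S), using only parameters from operating conditions. Measure diluted samples where readings approach saturation, because errors grow sharply there.
8. Integrate flow rate times the difference between inlet and outlet concentrations over time. Subtract an empty-column blank to allow for rig losses, divide by sorbent mass, and rank the materials.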